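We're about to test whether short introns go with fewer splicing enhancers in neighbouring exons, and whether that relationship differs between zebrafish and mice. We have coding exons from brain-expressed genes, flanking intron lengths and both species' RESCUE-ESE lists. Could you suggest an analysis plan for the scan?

Examine the lists first. Zebrafish boundary trends resemble mammalian ones, but the largely C-rich, A-poor zebrafish hexamers favour amino acids avoided there, which might distort your comparison.

Count each list's A and C. Correlate each amino acid's usage with distance from the boundary, then rank-correlate those trends with its over-representation in the list. Anything positive or near zero calls for a second scan.

Plan on that for zebrafish, trying the human hexamers on both species alongside their own lists. Fit matches per window against intron length each time. If the species contrast changes, present both fits as an unresolved result.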